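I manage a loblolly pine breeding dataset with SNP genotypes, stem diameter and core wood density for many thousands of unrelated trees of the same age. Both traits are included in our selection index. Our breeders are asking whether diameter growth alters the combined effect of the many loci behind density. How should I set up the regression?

Build the product from genetically predicted diameter. Density might itself alter diameter's genetic effects, and using caliper diameter would then show an interaction pointing backwards, whatever standard errors you chose.

From training trees, derive additive scores for both traits and a SNP-by-diameter score for density, S_int. In independent trees, test the product in:

density ~ S_density + caliper diameter + S_int + **S_int×S_diameter** + covariates.

Repeat from the scans onward with diameter as the outcome, correcting for both directions. Each exposure's score must predict it well. Evidence comes primarily from simulation, so check performance with simulated traits on your pines' genotypes.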